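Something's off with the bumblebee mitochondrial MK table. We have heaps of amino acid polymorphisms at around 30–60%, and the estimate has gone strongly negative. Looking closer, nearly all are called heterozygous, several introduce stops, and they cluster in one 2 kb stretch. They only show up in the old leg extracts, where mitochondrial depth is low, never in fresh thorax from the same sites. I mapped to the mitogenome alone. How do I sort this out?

These are almost certainly NUMTs, nuclear copies of mitochondrial DNA. With only the mitogenome as reference, their reads are forced onto it and become visible when true mitochondrial depth is low. Their unconstrained changes inflate Pn and drive alpha negative. Damage in old DNA would be more scattered.

1. Confirm it by viewing the 2 kb stretch in IGV. Expect the alternative alleles to travel together on reads, with some mates or clipped ends matching nuclear sequence. BLAST that haplotype against the nuclear assembly.
2. Remap all samples to the nuclear genome and mitogenome together, keeping mapping quality of at least 20 to 30. If the assembly lacks the NUMT, add your reconstructed copy as a decoy. Check that the thorax samples retain coverage there.
3. Call haploid genotypes, requiring roughly 10 reads and 90% agreement, and set mixed sites to missing. Avoid a simple majority consensus, because NUMT reads can win in the legs.
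4. Translate with the invertebrate mitochondrial code, check that the stops have gone, and rebuild the table. Check the outgroup too.

Removing only the stop variants would leave the false missense calls behind. If the legs stay mixed, mask the stretch in all samples or use thorax alone, which is also your quickest benchmark. Alpha may remain somewhat negative, as slightly deleterious mitochondrial polymorphism is common.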